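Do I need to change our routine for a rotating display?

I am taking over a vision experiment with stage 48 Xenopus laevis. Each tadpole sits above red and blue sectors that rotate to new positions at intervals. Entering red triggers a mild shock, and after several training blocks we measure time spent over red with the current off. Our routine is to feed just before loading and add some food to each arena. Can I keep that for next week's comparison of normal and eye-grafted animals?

Yes, feed directly before training and keep food in the arenas throughout, because hungry tadpoles learn avoidance poorly.

Food becomes a problem when the score is the direction in which an animal swims after a moving pattern. Full tadpoles often stay put and cannot be scored, so that test calls for about 24 hours without food. Your display also rotates, but you pair a color with shock and measure a learned preference. No following direction is being scored, and a fast would work against the learning you want to see.

Carry on by giving both groups the same meal and the same amount of food per arena. Record baseline color preference, run your usual training blocks, and measure time over red with the shock off. Compare each animal with its baseline, then compare groups, including blind controls if available. The feeding rule is based on hands-on experience, so confirm that your normal animals learn before you interpret the grafts.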